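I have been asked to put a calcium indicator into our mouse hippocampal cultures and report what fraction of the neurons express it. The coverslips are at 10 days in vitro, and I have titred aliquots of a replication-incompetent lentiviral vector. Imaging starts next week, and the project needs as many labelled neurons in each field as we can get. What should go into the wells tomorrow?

The age of these cells matters. By now they will be building a hyaluronan-rich coat that seems to hold back particles as large as lentivirus, so vector alone would miss neurons that could otherwise express the indicator. I will loosen that coat with bovine testicular hyaluronidase.

Tomorrow I will dissolve the enzyme at 90 U/mL in complete medium and warm it. Each well keeps 400 µL of conditioned medium, less the vector volume, and receives 200 µL of enzyme followed by vector. That gives 30 U/mL. Both must stay on for at least 48 hours. I expect better coverage without noticeable extra death, but I will go no higher, since 100 U/mL can injure young cultures.

A week later, I will count indicator-positive cells among NeuN-positive cells. The supporting evidence is limited and comes from rat cortex, so I need sister wells at 0, 10 and 30 U/mL, with propidium iodide and Hoechst checks on days three and seven. Hyaluronan also affects synapses. If the enzyme alters calcium activity, I will lower the dose or drop it.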